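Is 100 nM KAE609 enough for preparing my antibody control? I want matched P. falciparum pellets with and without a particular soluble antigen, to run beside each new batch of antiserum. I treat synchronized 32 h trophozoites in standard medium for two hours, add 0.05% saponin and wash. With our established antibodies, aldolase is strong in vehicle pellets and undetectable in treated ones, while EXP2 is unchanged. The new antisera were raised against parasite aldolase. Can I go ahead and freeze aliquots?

Your antigen is aldolase itself, so you have directly measured the release that matters. Trouble arises when people use aldolase to vouch for a different cytosolic protein, which may partly remain at 100 nM and look organellar. They need 1 µM for two hours, run beside vehicle and 100 nM. You are making no such extrapolation. Aldolase leaves only after drug treatment, and EXP2 shows that you recovered the pellet. Keep your present dose, dissolve both pellets in 2% SDS, freeze the aliquots and load equal parasite equivalents.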